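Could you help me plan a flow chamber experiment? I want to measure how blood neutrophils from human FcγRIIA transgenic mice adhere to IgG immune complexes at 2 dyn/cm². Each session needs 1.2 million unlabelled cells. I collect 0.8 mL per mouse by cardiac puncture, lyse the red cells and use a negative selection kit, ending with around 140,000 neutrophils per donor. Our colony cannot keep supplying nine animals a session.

The change most likely to help is depleting the donors' platelets before you bleed them. Neutrophils in mouse blood frequently carry platelets and are then recovered poorly, probably because the kit discards the whole aggregate. Washing leaves those platelets attached. Depletion may give two to three times the yield, but that estimate is uncertain, so pilot both the benefit and the dose.

1. Measure the CD41-positive share of Ly6G-positive cells in untreated blood. If it is already very low, skip depletion.
2. Obtain ethics approval, then inject a depleting anti-GPIbα antibody at about 2 µg/g intravenously, several hours to a day before collection. Give control mice an isotype antibody. Watch your strain closely, because some antiplatelet antibodies cause shock or thrombosis in mice expressing human FcγRIIA.
3. Confirm that platelets have fallen by more than 90%, counting with a separate marker such as CD41. These animals bleed easily and need gentle handling.
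4. Collect terminal blood into anticoagulant, note its volume, count neutrophils in an aliquot and run the kit.
5. Divide purified neutrophils by blood volume for yield, and by starting neutrophils for recovery. Recovery tells you whether you lost fewer cells or merely began with more.
6. Check CD41 on Ly6G-positive cells before and after selection. Compare the groups for purity, viability, CD62L, CD11b and adhesion to your coating. Keep the treatment if recovery improves without activation.
7. Calculate donors per session as 1.2 million divided by the product of measured yield per mL and 0.8 mL, rounding up.

At your shear stress, healthy neutrophils may stick poorly to immune complexes without platelets. Before faulting the preparation, try lower shear and a channel pre-perfused with platelets. Take those from separate, undepleted FcγRIIA transgenic donors, since ordinary mouse platelets have no Fcγ receptors.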